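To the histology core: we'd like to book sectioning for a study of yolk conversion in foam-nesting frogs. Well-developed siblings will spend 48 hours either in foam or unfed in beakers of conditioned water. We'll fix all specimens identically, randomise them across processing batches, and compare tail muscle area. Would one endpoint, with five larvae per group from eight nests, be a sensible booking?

Uneven shrinkage between batches is the usual concern, but your randomisation covers it.

We're less sure about a baseline defined by adding nothing, since the setting itself may provide what you omit. Snail ganglia make their own nitric oxide, for example, so neurons within them are already exposed before anyone applies it.

Your beakers could likewise offer microbes and debris that nest larvae can't reach. Muscle built from those would make yolk conversion look better in water, and more tail sections couldn't reveal the error.

Please spread the booking over time and keep the abdomens. Two days in apparently clean water can leave unfed larvae with full guts and feces while their siblings are still yolk-filled, although whether this adds growth is unproven. Collect both groups at the split and at, say, 6, 12, 24 and 48 hours. Photograph each belly and score yolk, foreign contents and feces separately. We can then concentrate sectioning on ages before ingestion, when extra muscle can fairly be attributed to yolk.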